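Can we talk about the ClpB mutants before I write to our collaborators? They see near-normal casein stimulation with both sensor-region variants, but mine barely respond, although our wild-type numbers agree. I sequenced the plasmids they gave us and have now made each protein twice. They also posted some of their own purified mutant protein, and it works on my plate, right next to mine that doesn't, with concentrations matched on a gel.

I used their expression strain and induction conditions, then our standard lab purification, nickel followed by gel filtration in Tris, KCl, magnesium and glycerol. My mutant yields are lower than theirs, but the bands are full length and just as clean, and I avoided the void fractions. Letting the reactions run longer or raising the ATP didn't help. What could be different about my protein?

My best bet is that your purification leaves the mutants poorly assembled or partly misfolded, while wild type tolerates it. Their protein working on your plate clears the assay, and your lower yields fit marginal stability. Your buffer has no nucleotide, so ask whether they add ADP or ATP. An AAA-ATPase mutant purified without it can lose stimulation, and ATP in the assay may not restore it, though this needs testing for ClpB. Avoiding the void doesn't guarantee functional hexamers.

Next comes buffer carryover. If lower yields mean more dilute stocks, you add more KCl and glycerol, and salt weakens ClpB hexamers. Test this first by matching final buffers exactly, ideally at 50 mM KCl or less, and titrating both preps with and without casein.

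Compare absolute rates too. Low activity that recovers at higher protein concentration suggests weak assembly. High basal activity suggests a contaminating ATPase or bound substrate masking stimulation, which anion exchange should reduce.

If matching buffers doesn't help, compare both preps by analytical gel filtration with ATP. Then split the cells for each mutant and wild type before lysis, and purify with and without 1 mM ADP (or their nucleotide) in every buffer, including gel filtration, quickly and cold. Measure protein by Bradford because nucleotides absorb, and equalise ADP carryover in the assay, since it inhibits. Compare yields and stimulation with wild type purified the same way.

When you write, say that your mutants barely respond when purified without nucleotide, and request their full protocol, including additives, tag cleavage, pooled fractions and freezing, plus a column trace. If nothing stands out, swap cell pellets to separate expression from purification.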